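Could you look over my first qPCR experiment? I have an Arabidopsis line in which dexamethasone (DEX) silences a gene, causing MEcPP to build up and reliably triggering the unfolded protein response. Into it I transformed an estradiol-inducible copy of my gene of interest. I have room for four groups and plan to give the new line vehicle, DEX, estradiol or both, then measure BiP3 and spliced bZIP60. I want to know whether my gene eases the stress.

Trade your two unstressed groups for the parental line. Estradiol can lower these markers in plants lacking the inducible transgene, even with silencing and MEcPP unchanged, so your plan could credit your gene with the chemical's effect.

Run these together, all on DEX: parent with vehicle (1), parent with estradiol (2), new line with vehicle (3), and new line with estradiol (4). Average y = Ct(reference) − Ct(marker) per group. Your gene's effect is (y4 − y3) − (y2 − y1), tested as the genotype × estradiol interaction. Evidence for this suppression is limited, so check its size in y2 − y1.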